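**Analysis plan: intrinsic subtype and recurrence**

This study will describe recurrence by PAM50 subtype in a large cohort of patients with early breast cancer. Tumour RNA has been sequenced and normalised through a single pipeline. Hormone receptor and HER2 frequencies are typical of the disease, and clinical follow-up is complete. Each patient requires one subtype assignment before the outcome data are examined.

Random median references, even when large and matched for oestrogen receptor status, leave roughly 5% of assignments varying between runs, because many tumours sit between two centroids. Such a reference will therefore provide preliminary classes only. Across the full cohort, we will average each gene's log2 expression within each class, then average those class means equally, omitting Normal-like if scarce. We will subtract this value from the original log2 data and reassign by highest Spearman correlation. Pairwise comparison of ten random starts will test whether disagreement approaches the expected 1%.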